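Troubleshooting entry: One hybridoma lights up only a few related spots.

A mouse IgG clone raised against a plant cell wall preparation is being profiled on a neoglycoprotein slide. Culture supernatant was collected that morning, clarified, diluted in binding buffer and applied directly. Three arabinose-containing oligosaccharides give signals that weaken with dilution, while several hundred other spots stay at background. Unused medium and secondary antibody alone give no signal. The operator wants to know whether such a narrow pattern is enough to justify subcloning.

The antibody reached the slide in supernatant harvested the same day. That matters because narrow, convincing but false patterns can arise when purified IgG is frozen without a stabilizer or held at low pH during elution. This sample has been through neither a freezer nor an acid elution, so those sources of damage do not apply. Adding trehalose or running a size-exclusion cleanup before repeating the slide would answer no open question.

Interpretation: Accept the pattern as the clone's provisional specificity. The positive glycans are structurally related, the signals fall with dilution, and the blanks exclude the medium and detection reagent. A monoclonal antibody often recognizes only a few members of a large panel.

Action: Inspect the image for dust and printing faults, confirm that replicate spots agree, and compare the three positives with their closest negative relatives to outline the epitope. Go ahead with subcloning. Screen the subclones by ELISA against the strongest ligand, and avoid quoting an affinity from the slide, since the IgG concentration in the supernatant has not been measured.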